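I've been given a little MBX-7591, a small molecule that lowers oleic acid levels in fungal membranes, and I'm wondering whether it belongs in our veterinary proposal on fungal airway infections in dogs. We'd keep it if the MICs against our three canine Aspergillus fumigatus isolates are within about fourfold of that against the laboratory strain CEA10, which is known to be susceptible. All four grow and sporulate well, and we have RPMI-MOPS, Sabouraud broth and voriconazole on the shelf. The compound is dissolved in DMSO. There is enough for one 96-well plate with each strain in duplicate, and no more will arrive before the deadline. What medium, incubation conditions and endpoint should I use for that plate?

Four strains in duplicate fill eight rows, leaving room in each for ten twofold dilutions, a growth control and a sterile well. With only one attempt, we should think about what could hide the compound's effect.

It lowers oleic acid, so anything that supplies that fatty acid could let the fungus bypass it. Sabouraud contains peptone of undefined composition, whereas RPMI-MOPS without serum is defined and has no added fatty acids. That favours RPMI.

The medium is not all that enters the wells, however. Aspergillus conidia are commonly harvested in Tween 80, which is an oleate ester, and fungal enzymes can release the oleate. Dilution may make the carryover small, but it could differ between strains whose suspensions need different dilutions. That risks both raised MICs and a distorted comparison, and it costs nothing to avoid.

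DMSO affects membranes too, but at a constant concentration of no more than one percent, including the growth controls, it should be tolerable. Voriconazole would take up wells while telling you about a different target, and CEA10 already provides the relevant reference.

Would special incubation help? Fatty acid desaturation needs oxygen, so low oxygen might increase potency, and temperature alters how much unsaturated lipid a membrane needs. But you want a ratio against a susceptible strain, and all four grow well, so ordinary shared conditions should serve. For the endpoint, complete inhibition is easier to judge consistently than partial thinning of a patchy mycelium.

I would use unsupplemented RPMI-MOPS with about 25,000 conidia per millilitre, incubated without shaking in humidified air at 35°C for 48 hours. Centre the dilutions on the known CEA10 value and read the MIC as the lowest concentration with no visible growth. As precautions, harvest the conidia in detergent-free saline, vortexing and filtering out clumps, and apply your fourfold rule only if CEA10 gives an endpoint within the range. I am fairly confident this will give a usable comparison, although interference from Tween remains a reasoned risk.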